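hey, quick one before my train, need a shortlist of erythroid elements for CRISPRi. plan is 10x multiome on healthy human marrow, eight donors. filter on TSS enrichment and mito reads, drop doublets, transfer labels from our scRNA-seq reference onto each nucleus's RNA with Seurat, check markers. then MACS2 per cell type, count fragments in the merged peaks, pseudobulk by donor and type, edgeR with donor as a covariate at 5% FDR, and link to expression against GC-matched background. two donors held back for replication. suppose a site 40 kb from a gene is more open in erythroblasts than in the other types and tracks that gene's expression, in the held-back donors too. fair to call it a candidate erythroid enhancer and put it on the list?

Erythroblasts are unusual cells, so I want to check whether they behave as this pipeline expects. Accessibility analysis works most comfortably when cell types have broadly similar amounts of open chromatin, whereas late erythroblasts condense their nuclei and eventually expel them. The latest stages may fail your filters, and reticulocytes will be absent. That mainly costs you late elements, though, while earlier erythroblasts retain plenty of active chromatin. Global closure could also exaggerate a site's relative accessibility after normalisation, but a site that stays open and follows its gene's expression remains a sensible candidate.

Label transfer assumes that nuclear RNA resembles the reference well enough, and whole erythroid cells are dominated by cytoplasmic globin transcripts. Those transcripts can also leak into other droplets. This could blur neighbouring maturation stages, but the broad erythroid identity rests on many genes, and you check markers. Mixing up labels would generally weaken a lineage contrast, and stray RNA cannot itself create an ATAC peak.

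The link to the gene deserves the most thought. Any erythroid-specific site will tend to correlate with any nearby erythroid-specific gene across marrow cells. GC matching does not remove that shared dependence on lineage, and held-back donors would reproduce it. The site could therefore regulate a different gene, or nothing at all. That would undermine a claim of proven regulation, but you are only nominating it for CRISPRi, which tests exactly this question. A distance of 40 kb is ordinary for an enhancer, and donor-level pseudobulks with replication make an individual quirk unlikely.

I would call it a candidate erythroid enhancer and put it on the list as planned. I am confident that the evidence supports that wording. The remaining risk is that the site proves inactive or has another target, which is a normal risk for a shortlist.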